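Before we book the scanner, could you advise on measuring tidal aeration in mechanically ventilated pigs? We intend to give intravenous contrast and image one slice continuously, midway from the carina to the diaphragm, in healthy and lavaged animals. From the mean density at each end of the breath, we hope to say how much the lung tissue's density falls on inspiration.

A quick subtraction would credit the whole change to one piece of lung, and would probably understate that tissue's fall. At this level in such pigs, density grows towards the head, and inspiration likely pulls that denser lung into the image. Other groups' results are inconsistent, so confirm the pattern on your scanner.

Take a few animals and acquire three consecutive 5 mm slices at the same moment during ventilation, with yours central. Leave contrast and segmentation as usual. Compare mean densities for inspiration and expiration separately, and for healthy and lavaged pigs separately. Use an anatomical marker to establish whether the lung moves caudally.

A cranial rise with caudal movement makes your fall probably conservative. With no slope, expect little motion bias. With a cranial decline, the fall may be too large. None of these outcomes shows that the slice matches the whole lung.

Give the fall as observed, label it a change in a fixed plane, and reserve the claim that it is conservative for groups that meet both conditions.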